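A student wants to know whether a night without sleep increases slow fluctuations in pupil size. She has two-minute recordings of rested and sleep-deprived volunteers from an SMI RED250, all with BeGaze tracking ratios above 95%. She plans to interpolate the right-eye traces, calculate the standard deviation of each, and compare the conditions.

**Do these ratios show that the traces are complete enough?**

No. SMI does not penalize blink-labeled time and apparently sets no maximum blink length, so long dropouts can hide behind excellent ratios.

**How could that affect her comparison?**

Interpolation would replace real fluctuations with artificial lines. Unequal loss between conditions could create or conceal a difference.

**What should she do first?**

She should calculate raw right-eye coverage by dividing the number of positive, non-blink samples by 120 times the sampling rate. She should compare coverage between conditions and exclude poorly covered recordings and, as a starting rule, any containing a blink over 5,000 ms.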